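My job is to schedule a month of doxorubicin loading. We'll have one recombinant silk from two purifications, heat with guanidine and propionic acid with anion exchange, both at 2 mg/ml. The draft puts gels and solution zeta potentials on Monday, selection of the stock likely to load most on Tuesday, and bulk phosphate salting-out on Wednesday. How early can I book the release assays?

Everything hangs on Tuesday, when we'd be ranking particles that don't exist yet. Assembly buries some parts of a molecule and displays others, so an order found among free molecules needn't survive it.

For a cationic drug we'd naturally pick the more negative solution, probably the heat/guanidine stock, and could spend the month on the poorer carrier. With recombinant silk the ranking can flip. An acid-extracted stock can be less negative while dissolved, yet its spheres can be twice as negative and bind around 1.7 times as much drug. Its higher beta-sheet content is probably involved, although the evidence is thin.

So selection has to follow a small sphere preparation. On Tuesday I'll mix one volume of each stock with ten of 2 M potassium phosphate, pH 8. Once the spheres are washed, I'll read their zeta potentials in 10 mM NaCl and incubate 1 mg of each overnight in 1 ml of 25 µg/ml doxorubicin. I'll book release for the second week, using whichever stock's spheres actually take up more.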